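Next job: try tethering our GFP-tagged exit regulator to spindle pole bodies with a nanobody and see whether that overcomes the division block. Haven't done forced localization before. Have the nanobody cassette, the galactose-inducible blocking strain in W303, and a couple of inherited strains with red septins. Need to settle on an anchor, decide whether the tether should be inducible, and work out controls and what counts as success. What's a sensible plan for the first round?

I'd fuse the nanobody to the C terminus of endogenous Nud1, the cytoplasmic scaffold for mitotic exit signaling, and start with a constitutive tether. Cross it to the blocking strain carrying your GFP fusion and dissect on glucose. If spores with both tags are sick or missing, switch to an estradiol-inducible tether, keeping galactose for the block. Cnm67 is a useful alternative if tagging impairs Nud1.

Check the inherited strains' background and BUD4 allele first, because standard W303 has a bud4 truncation, which destabilizes split septin rings and is often repaired for imaging. Repair can leave division incomplete with some suppressors, so match the allele across controls and assays, then repeat the key comparison with the other allele.

Compare two independent clones of each:

- The blocking strain with both tags tests rescue.
- Blocking strains with each tag alone, and neither, reveal tag effects.
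- The complete tether without the block reveals toxicity.

Grow in 2% raffinose, check that uninduced cells are healthy, arrest with alpha factor, add 2% galactose 30 to 60 minutes before release, and film every 2 to 3 minutes for four hours. Spot dilutions on glucose and galactose too.

Success means GFP at the poles and reproducibly more septin splitting or clearance, followed by division, than in controls, counting about 100 cells each. Confirm division by a returning 1C peak in flow cytometry, since septins can clear without it. Score growth separately, since tethering could bypass the block yet impair viability. If it works, confirm that the blocking protein is still expressed, then tether an inactive regulator.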